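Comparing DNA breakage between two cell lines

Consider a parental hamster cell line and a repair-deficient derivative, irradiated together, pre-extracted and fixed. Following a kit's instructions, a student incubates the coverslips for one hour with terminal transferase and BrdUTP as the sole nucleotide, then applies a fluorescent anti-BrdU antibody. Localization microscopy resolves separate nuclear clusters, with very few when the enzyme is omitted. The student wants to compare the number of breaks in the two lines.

The standard protocol is a sound basis for this comparison. Ends can be missed when a bulky dye-coupled nucleotide has to compete with excess natural dNTPs, which the transferase appears to add much faster. Some tails then carry no label, and the remedy is 50 µM dye-dUTP with 10 µM dNTPs for about 12 hours at 37 °C.

Here, however, the enzyme receives only BrdUTP. This analogue is small, nothing competes with it, and the fluorophore arrives afterwards on an antibody. Every tail formed contains the label, so there is no reason to adopt the overnight reaction.

The student should therefore count clusters per nucleus with identical imaging and clustering settings, subtract the no-enzyme background, and compare each line's increase over its own unirradiated control across independent experiments. The usual specificity check still applies because other free 3′ ends can be extended: irradiation should increase overlap with a break-binding protein such as MRE11, after allowing for chance. The results describe relative numbers of detected breaks, since absolute detection efficiency remains unknown.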